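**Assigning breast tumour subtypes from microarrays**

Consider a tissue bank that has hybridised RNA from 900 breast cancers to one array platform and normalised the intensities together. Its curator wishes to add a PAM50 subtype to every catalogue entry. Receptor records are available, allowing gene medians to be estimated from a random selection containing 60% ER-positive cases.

Array intensities arise from transcript levels that vary continuously across tumours, placing many specimens between centroids. Their labels therefore depend on which cases supplied the medians, and two selections may disagree on around a tenth.

The remedy is to average twice. After an initial classification of the entire collection, compute each gene's mean log2 intensity within each subtype. Take the unweighted average of these means, excluding Normal-like if rare. Deduct it from the original log2 intensities and reassign every specimen. Expect a few per cent to remain unstable, which ten independent starts will help identify.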